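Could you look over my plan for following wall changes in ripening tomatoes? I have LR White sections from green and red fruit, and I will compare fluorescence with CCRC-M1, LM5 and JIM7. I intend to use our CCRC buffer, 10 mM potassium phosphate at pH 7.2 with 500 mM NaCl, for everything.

Make a second batch with 100 mM NaCl (5.84 g/L), and use it for all LM5 and JIM7 washes and their anti-rat secondary dilution, at both ripening stages. Keep CCRC-M1 on its own slides at 500 mM. That much salt can make the rat antibodies label erratically even while CCRC-M1 looks excellent, so you could underestimate pectin epitopes. Support for this is informal and comes from Arabidopsis. Check adjacent tomato sections at both concentrations, with positive and no-primary controls and equal exposure, before attributing weak signal to ripening or the secondary.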